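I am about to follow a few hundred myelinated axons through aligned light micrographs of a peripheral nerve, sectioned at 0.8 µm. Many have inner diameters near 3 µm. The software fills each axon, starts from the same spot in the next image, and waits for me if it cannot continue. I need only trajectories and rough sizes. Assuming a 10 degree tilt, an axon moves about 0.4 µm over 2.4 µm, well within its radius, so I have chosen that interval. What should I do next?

First, change the interval back to 0.8 µm. Your arithmetic holds for a straight, regular tube, but real axons meander and change shape, and alignment is never perfect. When the interior is under about 4 µm, these effects readily push a seed out of it. Tripling the interval leaves a third as many steps but can make each over four times as likely to fail, so you end up intervening more often. Even doubling it tends to add about a third to the total.

Take grayscale images with around ten pixels across each axon. Since the size of the penalty is not well established across nerves and programs, run a representative set of axons through a short stretch at 0.8, 1.6 and 2.4 µm before leaving anything out. Judge each spacing by its total stops, and forecast the workload as axons × images × the stop rate at that spacing.

Then trace the series, circling unfillable profiles manually. Finish by checking for path jumps, sudden area changes and traces that have strayed between sheaths.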